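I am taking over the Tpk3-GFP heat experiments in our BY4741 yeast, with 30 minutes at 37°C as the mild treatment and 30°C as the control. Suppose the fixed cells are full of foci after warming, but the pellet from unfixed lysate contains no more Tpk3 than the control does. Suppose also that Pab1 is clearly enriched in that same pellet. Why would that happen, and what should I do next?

This is how Tpk3-GFP behaves at 37°C, and crosslinking before lysis makes it enriched in the pellet. The reason is unsettled. A weak association might come apart during fractionation, or fixation might build or enlarge clusters in stressed cells. Pab1 tells me nothing about how well Tpk3 survives the preparation.

I will keep an unfixed portion of both cultures and treat the remainder with 1% (v/v) formaldehyde once the heating ends. After 1 hour in ice water, I will quench with 0.1 M glycine, harvest, wash and lyse. A 2,000 × g clearing spin and a 10,000 × g pelleting spin follow, both for 10 minutes at 4°C. I will compare pellet-to-supernatant ratios with the control, verify that Pyk1 is soluble, and report both preparations.

Recovering enrichment will not choose between the explanations. I therefore need live images at 37°C and 30°C, followed by fixed images at the same settings. Heat-induced live foci would show that fixation did not create them. If they appear only after fixing, I will withhold the recruitment claim.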